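Species that move alike are easily recorded as one.

On immunoblots, the cell-death protein gasdermin D can yield two fragments just 1–2 kDa apart. Only one matches the pore-forming fragment, so activation is overstated unless the gel resolves them and a reference identifies the right band.

On gels used to select self-cutting DNA, salt can fold uncut strands into shapes that travel with the cut product. Impostors are then collected as catalysts. Both methods need conditions that pull the lookalikes apart.

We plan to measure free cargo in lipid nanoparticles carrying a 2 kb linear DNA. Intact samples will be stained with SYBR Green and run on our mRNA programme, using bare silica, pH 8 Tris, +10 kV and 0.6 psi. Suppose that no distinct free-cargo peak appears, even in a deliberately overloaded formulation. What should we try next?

With migration time as the only identifier, a missing peak may simply be inside another. Free DNA and stained particles would be our unresolved pair, making encapsulation look too good. Heating removes the folded impostor, but our particles must stay intact, so the separation has to change.

Free plasmid is known to run with its particles under these settings, whereas mRNA resolves. Suspect the same of linear DNA, and test the plasmid method:

1. Rinse for one minute with dynamic neutral coating instead of NaOH, to suppress electroosmotic flow.
2. Fill with 25 mM Tris, pH 8.0, containing 1:10,000 SYBR Green.
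3. Inject stained sample at 1 psi for 10 seconds.
4. Apply −10 kV with 0.6 psi forward pressure, and look for a peak ahead of the particles.
5. Spike with the linear DNA, and separately disrupt an aliquot with propanol. Both should enlarge the early peak if it is free DNA.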